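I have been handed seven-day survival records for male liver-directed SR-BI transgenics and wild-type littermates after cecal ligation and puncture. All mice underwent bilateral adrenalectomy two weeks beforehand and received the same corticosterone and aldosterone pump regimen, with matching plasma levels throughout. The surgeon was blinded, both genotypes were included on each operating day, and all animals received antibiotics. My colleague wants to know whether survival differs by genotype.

My first thought with this line is its cholesterol supply. In intact mice, excess hepatic SR-BI can deplete the adrenal stores that HDL normally fills, so transgenics may make too little corticosterone during sepsis. That would call for steroid and vehicle arms in each genotype before anyone blamed immunity.

These animals have no adrenals, though. Their hormones come from pumps, and exposure matches. Unequal adrenal reserve cannot produce a difference here, so I have no reason to request extra arms. The ordinary comparison answers the question.

I will count deaths and humane endpoints as events, censor survivors at day seven, and plot Kaplan–Meier curves with numbers at risk. I will compare genotypes with a log-rank test stratified by operating day. If proportional hazards look reasonable, I will add a Cox hazard ratio with its confidence interval.

I will report any difference as an effect of genotype under this fixed hormone regimen. Identifying its mechanism would take further measurements, but the survival analysis can go ahead today.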